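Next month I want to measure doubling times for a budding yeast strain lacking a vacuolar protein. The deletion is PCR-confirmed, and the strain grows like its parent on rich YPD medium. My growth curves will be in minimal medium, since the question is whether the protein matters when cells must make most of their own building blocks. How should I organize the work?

I should validate the strain in my actual minimal medium, against its parent and an independently made deletion. PCR and good growth on YPD can't exclude a second mutation that matters only on different food.

The case I know is in worms. RB2355 is severely delayed on HT115 bacteria but not OP50, with no RNAi, and the culprit is the copper importer gene *chca-1* rather than its listed *lev-1* deletion. For my yeast, a hidden mutation is just a possibility to test.

I'll run all three strains side by side in both media. I'll also wash the cells and preculture them in the test medium. Just 1% OP50 eases the worm delay, so I don't want YPD carried over.

If only my original strain slows, I'll backcross it, genotype the spores and grow them in minimal medium. Slow segregants without the deletion would point to another mutation, and I'll do the project with the independent knockout. If both deletions slow and a wild-type copy restores growth, I'll assign the phenotype to my gene.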